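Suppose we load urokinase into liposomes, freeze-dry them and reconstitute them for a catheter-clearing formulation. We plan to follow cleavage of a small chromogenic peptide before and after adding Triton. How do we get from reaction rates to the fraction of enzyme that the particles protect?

Intact activity A equals exposed activity plus any shielded activity the peptide reaches. That second term exists in some freeze-dried liposomes, and subtracting intact from lysed cancels it. Excess inhibitor PAI-1 removes only the first term, leaving B, so exposed activity is A − B.

Labs differ on what lysis adds, so measure total activity T, the lysed rate divided by Triton's fold effect on free urokinase. Confirm that Triton followed by PAI-1 leaves almost nothing. If T clearly exceeds A, first try the unvalidated shielded fraction 1 − (A − B)/T. Otherwise, substitute A for T and report B/A.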